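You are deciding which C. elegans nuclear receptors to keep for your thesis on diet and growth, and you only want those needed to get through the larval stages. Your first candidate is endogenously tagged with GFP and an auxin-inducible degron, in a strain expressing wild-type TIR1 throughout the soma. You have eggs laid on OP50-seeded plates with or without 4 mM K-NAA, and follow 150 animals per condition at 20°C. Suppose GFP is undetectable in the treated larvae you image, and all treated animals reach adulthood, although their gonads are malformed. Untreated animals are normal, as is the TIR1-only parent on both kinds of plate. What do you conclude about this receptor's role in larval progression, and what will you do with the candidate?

All 150 treated animals reached adulthood, but their gonads are malformed, so the treatment did something. The TIR1-only parent is normal on K-NAA, which argues against auxin toxicity. The untreated tagged animals are also normal, so neither the tag nor background degradation explains the defect. I can reasonably attribute it to receptor depletion.

My selection criterion, however, is whether larvae need the receptor, and that depends on how much remained. The sample is large enough that I would hardly have missed a common arrest. Auxin decay seems an unlikely explanation over three days at this dose. The eggshell could protect embryos, but exposure from hatching should still cover the later moults.

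The missing GFP is less reassuring than it looks. An endogenously expressed transcription factor may be dim to begin with, and worms are autofluorescent, so a useful fraction could disappear into the background. Meanwhile, synthesis continues, and TIR1 only lowers the protein to a new steady level. A small nuclear pool might sustain moulting while falling short of what gonad development requires. The malformed gonads therefore show that I crossed the threshold for one function, without showing that I crossed it for all of them.

More animals or more images would leave that ambiguity intact, and 4 mM is already a generous dose. I need to remove the source of the protein. A deletion does that, although it could reveal an embryonic requirement that hides the larval one, which would be no reason to discard the gene.

I conclude that normal gonad development needs this receptor and that its role in larval progression is unresolved. I will keep the candidate and make one check, following homozygotes from a balanced deletion of the whole coding region, and drop it only if they too reach adulthood. I am confident that the present result cannot justify exclusion, but a larval requirement remains a possibility that I have not demonstrated.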